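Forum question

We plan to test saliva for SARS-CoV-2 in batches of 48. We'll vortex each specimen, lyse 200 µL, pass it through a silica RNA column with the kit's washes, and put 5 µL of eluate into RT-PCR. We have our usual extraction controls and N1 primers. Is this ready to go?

Best answer

Stirring up a dirty specimen before an enzyme assay does invite the question of whether its debris will suppress the signal. For that, the debris must reach the reaction.

It does in extraction-free saliva testing, where mixing can delay amplification and cause false negatives, probably through inhibitory particles. Those users should settle tubes for at least five minutes, take supernatant and check the benefit locally, as results vary among labs. They can still miss virus despite a normal human RNase P control.

Your column, however, binds RNA while the rest is washed away, so your reaction receives purified eluate. Vortexing beforehand is ordinary practice for getting a representative portion. Run it as written.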